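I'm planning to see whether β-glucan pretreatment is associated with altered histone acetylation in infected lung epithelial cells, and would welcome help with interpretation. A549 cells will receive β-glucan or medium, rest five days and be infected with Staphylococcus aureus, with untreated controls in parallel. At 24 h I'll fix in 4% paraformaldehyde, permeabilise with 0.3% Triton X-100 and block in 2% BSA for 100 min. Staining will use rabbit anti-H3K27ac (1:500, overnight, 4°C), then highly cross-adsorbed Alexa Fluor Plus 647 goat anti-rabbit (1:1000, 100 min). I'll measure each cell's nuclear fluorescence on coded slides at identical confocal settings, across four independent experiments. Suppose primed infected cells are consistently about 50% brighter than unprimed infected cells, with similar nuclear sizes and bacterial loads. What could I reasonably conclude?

The comparison that matters is between primed and unprimed infected cells, and your design supports it well. Coded slides and identical settings guard against measurement bias, similar nuclear sizes argue against the same signal being packed into a smaller space, and similar bacterial loads make heavier infection an unlikely explanation.

Could the extra brightness be antibody sticking non-specifically to the fixed cells? It would have to stick preferentially to primed nuclei, by an amount equal to half the entire unprimed signal, in four separate experiments. That is implausible here. H3K27ac is an abundant nuclear mark, you are using a BSA block and a highly cross-adsorbed secondary at ordinary dilutions, and both groups are the same cell line processed identically. Any background they share would make the measured percentage increase smaller than the true one.

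For the statistics, summarise each condition within each experiment and compare the four pairs, since the experiments are your independent replicates. The untreated controls will show where both infected groups sit relative to baseline.

You could reasonably conclude that β-glucan pretreatment is associated with higher overall nuclear H3K27 acetylation in A549 cells 24 hours after S. aureus infection, seen as roughly 50% more immunofluorescence than in unprimed infected cells, even with a five-day rest between pretreatment and challenge.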